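A label applied to living cells is also a treatment, even when every group receives it.

Antibody that marks a protein leaving endothelial cells also holds it at the exit. Add an actin-disrupting drug, and fusion between secretory granules rises sharply, probably because retained cargo delays membrane retrieval. Neither agent does much alone, so the drug is wrongly given all the credit.

Similarly, a fluorescent sensor can leave a normally clump-forming bacterial strain scattered inside its squid host, possibly through heavy reporter expression. Strains given identical plasmids may then be ranked wrongly. In neither case does equal labelling ensure a fair comparison.

**Exercise**

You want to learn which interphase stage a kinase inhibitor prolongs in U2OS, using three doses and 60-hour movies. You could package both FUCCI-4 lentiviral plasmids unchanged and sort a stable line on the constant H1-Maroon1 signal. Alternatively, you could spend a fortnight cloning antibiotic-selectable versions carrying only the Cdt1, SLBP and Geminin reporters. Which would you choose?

**Solution**

The quicker route leaves a label in the working chromatin of both treated and control cells, where it could alter the process under test. The histone fusion matches the antibody or sensor, and phase timing matches fusion or clumping. On limited evidence, stable H1-Maroon1 can impair U2OS proliferation, so your baseline could be too slow. Whether it also changes the inhibitor response is unknown, so you cannot assume that it cancels.

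Take the second route, deleting H1-Maroon1 before packaging. Three reporters distinguish G1, S and G2. Put neomycin resistance on one vector and hygromycin resistance on the other, and select for four to seven days near 200 µg/mL G418 and 150 µg/mL hygromycin, adjusted by kill curves. When sorting G1, reject the cells brightest for both Cdt1 and SLBP, which are often quiescent or senescent.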